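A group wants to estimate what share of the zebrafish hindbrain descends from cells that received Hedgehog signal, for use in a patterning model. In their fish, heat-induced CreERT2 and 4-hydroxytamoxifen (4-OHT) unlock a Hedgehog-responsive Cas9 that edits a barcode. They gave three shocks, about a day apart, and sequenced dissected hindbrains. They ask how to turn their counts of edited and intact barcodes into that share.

A barcode is edited only if its lineage was unlocked, then signaled, then cut. Assuming independence, the edited fraction is approximately E = R × S × C, where R is the recombined fraction, S the signaled share and C the cutting efficiency. E approaches S only when R and C approach one.

Each shock probably makes CreERT2 briefly, so three distant shocks leave R small, much as one does. The present counts could therefore understate S severalfold.

Raise R before fitting anything. Heat new embryos for 35 minutes at 37°C at 8 hours post-fertilization and hold them in 10 µM 4-OHT. At 24 hours, load one per PCR tube in 100 µl. Alternate 37°C (25 minutes) and 28.5°C (45 minutes) 16 times without lid heat, changing the drug after round four. At 48 hours, give four more drug hours in dishes and rinse.

Calculate E as edited over mappable barcodes and treat it as a lower bound on S. Cycling enlarges deletions, so also report the unmappable share. Since validation is sparse, confirm improved editing and normal survival against singly shocked siblings.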